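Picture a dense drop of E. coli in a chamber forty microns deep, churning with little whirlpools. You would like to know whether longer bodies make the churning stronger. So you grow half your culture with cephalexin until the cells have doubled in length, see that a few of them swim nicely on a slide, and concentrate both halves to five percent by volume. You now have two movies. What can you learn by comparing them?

You can say nothing about shape until you exclude stickiness. Cephalexin can greatly boost clumping through Antigen 43, and lone swimmers won't reveal that. Examine both dense samples after your longest filming time. If that adhesin is clumping them, delete its gene, flu, and use the mutant for both lengths. Check that untreated mutants swirl and chemotax like the parent, and that long ones swim normally and stay apart. Then expect, perhaps surprisingly, weaker or equal churning from longer cells. That expectation rests on little evidence, so try several chamber depths.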